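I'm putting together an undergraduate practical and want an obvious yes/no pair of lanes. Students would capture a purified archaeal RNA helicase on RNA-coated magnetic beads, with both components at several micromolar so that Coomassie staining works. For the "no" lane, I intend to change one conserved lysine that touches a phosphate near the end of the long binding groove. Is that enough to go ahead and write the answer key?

Pilot it first, because your class could easily get two "yes" lanes. Removing a single backbone contact from a long channel can leave a pulldown looking almost untouched, even when the change matters greatly to the cell. Human UPF1 R843C behaves this way as an isolated helicase domain in the micromolar range. Experience with that mutant is mixed among labs, and your enzyme need not follow it, but I would pencil in two similar bands.

Use exactly the RNA, buffer, concentrations and washes that the students will use. Set up four tubes, so that wild type and mutant each meet both coated and uncoated beads. Load inputs beside eluates and work out the proportion recovered in each tube.

If the mutant matches wild type and exceeds the uncoated beads, the correct answer is that it still binds in this assay. Don't let students write "same affinity", which would take a Kd measurement by titration.

Put the mutant in the "no" lane only if the pilot brings it down to background. Otherwise, give that lane to wild type on uncoated beads.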